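Can recording a neuron make it more active? Slow calcium indicators, strongly expressed in the mouse dentate gyrus, raise the excitability of the cells they report on, possibly by buffering calcium. The change could be mistaken for learning. Whenever a measuring aid acts on living tissue, its effect can be credited to the experience under study.

**Exercise**

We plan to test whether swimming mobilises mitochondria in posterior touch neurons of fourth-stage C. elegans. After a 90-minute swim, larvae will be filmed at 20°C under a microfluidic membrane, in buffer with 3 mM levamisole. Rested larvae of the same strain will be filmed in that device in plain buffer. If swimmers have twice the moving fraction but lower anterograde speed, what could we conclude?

**Solution**

One group receives a chemical aid to imaging, which may contribute a response of its own. Levamisole corresponds to the indicator, and swimming to learning, although no shared mechanism is implied. We might announce that exercise recruits slow mitochondria when it does nothing at all.

The analogy gives no direction, but in these neurons 3 mM levamisole itself roughly doubles the moving fraction, even under the same membrane. Anterograde speed is also about a quarter lower with the drug. Both changes could therefore arise without swimming, and no conclusion about exercise follows.

Film swimmers and rested larvae without drug, at equal membrane pressure, starting with about 15 per group. Keep the axonal region and movie length fixed, and compare per-animal moving fraction and speed separately.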